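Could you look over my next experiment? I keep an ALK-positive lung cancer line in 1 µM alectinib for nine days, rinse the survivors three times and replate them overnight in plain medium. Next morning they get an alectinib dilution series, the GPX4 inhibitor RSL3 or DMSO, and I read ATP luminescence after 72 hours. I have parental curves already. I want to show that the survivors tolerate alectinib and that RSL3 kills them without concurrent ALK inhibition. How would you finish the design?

First, measure whether ALK is active during your assay. Its phosphorylation can remain suppressed a day after alectinib is removed, so your DMSO wells may still be inhibited. That could flatten the rechallenge curve and make RSL3 effectively a combination treatment.

1. Rinse and replate spare survivors exactly as usual. Collect lysates on days 0, 1, 3, 7 and 15, and at dosing and readout. Evidence on recovery timing is thin, so you need your own time course.
2. Blot phospho-ALK and total ALK beside untreated parental cells and survivors kept on alectinib. With r as the phospho/total ratio, calculate recovery as (r_washout − r_on-drug)/(r_parental − r_on-drug). Values near zero mean continued suppression, and values near one mean recovery. Phospho-ERK and phospho-AKT cannot substitute, because EGFR/HER3 signalling can restore them while ALK stays off.
3. Assay parental cells, survivors kept on drug, freshly washed survivors and survivors at the earliest time of ALK recovery. Avoid waiting longer, since tolerance reverses off drug. Report change from time-zero counts alongside DMSO-normalised viability. Growth-rate correction would still rely on the suspect control.
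4. In recovered cells, test RSL3 with and without alectinib, and recheck tolerance. Killing by RSL3 alone supports independence from ALK inhibition. If tolerance and RSL3 sensitivity have both faded, the question stays open.
5. Check the assay length against your parental curves, because 72 hours may be too short for alectinib to halve the signal. Extend it or report IC30 if needed, and corroborate tolerance with caspase activity normalised to viability.

Until you have verified ALK activity across the assay, describe any killing as "sensitive in inhibitor-free medium one day after washout", and add that ALK suppression may persist.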